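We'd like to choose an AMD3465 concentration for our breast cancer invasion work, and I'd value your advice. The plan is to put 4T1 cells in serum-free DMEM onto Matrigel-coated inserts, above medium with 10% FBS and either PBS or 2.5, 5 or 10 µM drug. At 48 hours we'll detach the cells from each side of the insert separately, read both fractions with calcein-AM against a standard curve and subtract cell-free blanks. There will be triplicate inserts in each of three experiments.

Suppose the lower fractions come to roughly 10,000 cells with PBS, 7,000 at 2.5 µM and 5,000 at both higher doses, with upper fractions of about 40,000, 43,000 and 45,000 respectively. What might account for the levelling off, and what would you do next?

The likeliest explanation is that CXCR4 blockade is maximal by 5 µM, with the remaining invasion driven by other cues in serum. I would take 5 µM forward.

Killing or slower division could also shrink the lower fraction over 48 hours, but your two fractions add up to about 50,000 live cells in every condition. The cells missing below are accounted for above, so invasion itself has fallen, from 20% to 14% and then 10%. Doubling the dose to 10 µM gains nothing.

Next, test 5 µM in CXCR4-knockdown cells. If the plateau reflects full receptor blockade, thorough knockdown should roughly halve invasion, and the drug should add little more.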